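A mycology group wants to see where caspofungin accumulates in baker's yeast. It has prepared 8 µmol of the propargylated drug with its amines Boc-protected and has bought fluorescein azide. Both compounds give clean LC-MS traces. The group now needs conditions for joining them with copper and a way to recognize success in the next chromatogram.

Work backward from the product peak. Its size depends on turnover, which requires accessible copper(I):

Available copper = added copper − oxidized copper − trapped copper.

At 10 mol% loading, ten peptides surround each metal ion. Caspofungin binds metals, and capping its amines leaves clustered hydroxyls and amides. The last term can therefore plausibly consume everything, giving no product. It follows that a ligand should accompany the copper from the outset.

Combine the alkyne with 16 µmol of azide in 1 mL of DMF under argon. As trial amounts, premix 1.6 µmol each of CuI and 2,2′-bipyridine, and add them with 3.2 µmol of sodium ascorbate. Sample after two hours at room temperature, and heat to 60°C if progress is slow.

Cycloaddition loses no atoms, so M = M(alkyne) + M(azide). Seek m/z values near M + 1 and (M + 2)/2, accompanied by fluorescein absorbance and declining alkyne.

Trapping remains an inference, and results differ between laboratories. Check the argument by running tiny portions with and without bipyridine.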